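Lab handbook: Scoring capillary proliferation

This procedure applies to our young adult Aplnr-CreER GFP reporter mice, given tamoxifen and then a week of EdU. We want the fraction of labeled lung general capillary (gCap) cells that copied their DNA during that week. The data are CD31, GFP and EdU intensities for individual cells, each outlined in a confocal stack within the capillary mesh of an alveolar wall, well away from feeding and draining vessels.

1. Check how cells were chosen. Selection by CD31 and GFP alone, as in sorting, gives only gCap enrichment, because a few percent of labeled cells in tissue belong to arteries and veins, and some share Gpihbp1. Such sorts need further validated gates when carryover could change the answer.
2. Accept this set as it stands. Every cell was located in the capillary mesh, where the driver labels almost exclusively gCap cells.
3. Divide EdU⁺ CD31⁺ GFP⁺ cells by all scored CD31⁺ GFP⁺ cells. Report one value per mouse, since animals are the replicates.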